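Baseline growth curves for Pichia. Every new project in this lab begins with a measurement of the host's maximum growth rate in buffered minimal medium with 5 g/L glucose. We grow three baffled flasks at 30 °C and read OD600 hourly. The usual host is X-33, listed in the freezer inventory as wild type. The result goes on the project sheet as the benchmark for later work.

1. Include Y-11430 (CBS7435) whenever the benchmark must be wild type, because X-33 carries a defective His4 (C557G) plus over 70 other mutations from GS115.
2. Supplement both the overnight culture and the flasks with 40 mg/L filter-sterilized L-histidine. X-33 grows without it, but slowly, so plain minimal medium risks a low result.
3. Run extra flasks at 80 mg/L, since an unchanged rate shows that the dose suffices.
4. Record the exponential slope of ln(OD) against time with the strain and supplement, since both affect it.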